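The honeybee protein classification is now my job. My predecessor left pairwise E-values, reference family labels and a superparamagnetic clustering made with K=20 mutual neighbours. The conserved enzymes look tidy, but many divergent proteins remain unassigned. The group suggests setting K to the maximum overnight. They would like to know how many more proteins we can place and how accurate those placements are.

My first thought was to subtract the old error count from the new one and charge the difference to the additions. That assumes the tidy enzymes stay put. They will gain neighbours as well, though, and their reassignment could cause most of the increase. I might end up rejecting perfectly good additions.

So I need three lists: clustered both times, newly clustered and dropped. The total error change is the change in the first list, plus errors in the second, minus old errors in the third. There is too little evidence to assume the proportions.

For the classification itself, I want distant relatives to join without reopening settled families. I'll scan temperatures at K=2 and freeze each cluster that melts without producing two subclusters of at least three proteins. Its member with the least summed distance goes forward with the unassigned proteins. I'll repeat at 6, 20, 64 and unlimited K, stopping if additions become poor. Since freezing keeps bad calls too, I'll check labels at every round, with the overnight run as a comparison.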